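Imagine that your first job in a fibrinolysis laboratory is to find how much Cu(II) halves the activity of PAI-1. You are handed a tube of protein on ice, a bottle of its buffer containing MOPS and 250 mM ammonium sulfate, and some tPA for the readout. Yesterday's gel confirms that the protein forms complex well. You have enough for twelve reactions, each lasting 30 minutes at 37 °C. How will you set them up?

You will be tempted to fill every tube from that bottle. Do so, and your midpoint will lie beyond a millimolar, because this preservative salt also suppresses copper inactivation. Bring it down to 100 mM and the midpoint drops more than sixfold, to around 150 micromolar.

So use two buffers. Let the protein wait cold in high salt, then dilute it 2.5-fold with MOPS as the challenge begins. Span 5 to 1000 micromolar copper and normalise to a copper-free tube warmed alongside. My numbers are only starting estimates, so spend a few tubes comparing both salt levels.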